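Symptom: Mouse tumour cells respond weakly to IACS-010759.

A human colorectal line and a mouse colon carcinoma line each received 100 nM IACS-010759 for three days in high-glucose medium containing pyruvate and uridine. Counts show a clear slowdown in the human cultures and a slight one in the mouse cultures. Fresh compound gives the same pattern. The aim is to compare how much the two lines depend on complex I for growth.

Likely cause: The usual practice is to apply one published concentration to every line, which assumes that it blocks them all equally. Full blockade may take severalfold more IACS-010759 in one model than another. The gap can be around twentyfold for BAY 87-2243, yet small for EVP 4593. Reduced growth also occurs with partial blockade, so counts cannot validate a dose.

Remedy:

1. Titrate oxygen consumption in both lines, bracketing 1 µM for the human cells and 5 µM for the mouse cells. These starting points rest on very few lines and apply only to culture.
2. Optimise FCCP separately for each line. Read basal respiration, then inject inhibitor, oligomycin, FCCP, and finally rotenone plus antimycin A. A slowly entering comparator such as metformin needs 24 hours of preincubation.
3. Calculate residual maximal respiration as (treated FCCP rate − treated rotenone/antimycin rate) / (vehicle FCCP rate − vehicle rotenone/antimycin rate). Give each line the lowest dose that brings this close to zero. This is the decisive step, since basal respiration can disappear well before blockade is complete.
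4. Prepare stocks to suit. A 5 µM dose at 0.1% DMSO requires a fully dissolved 5 mM stock.
5. Treat parental cells and isogenic NDUFS3 knockouts for 72 hours, keeping pyruvate and uridine present so that the knockouts grow. For each genotype, percent inhibition is 100 × (1 − treated fold growth / vehicle fold growth). Knockout inhibition signals off-target activity, however modest the dose looks. If it occurs, titrate another inhibitor.
6. Permeabilize cells and verify that ATP synthesis fails on pyruvate and malate but continues on succinate.

Then repeat the comparison at each line's own dose. In this rich medium, expect slower proliferation with little apoptosis. Widespread caspase activation suggests another target, although that inference may fail when nutrients are restricted.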